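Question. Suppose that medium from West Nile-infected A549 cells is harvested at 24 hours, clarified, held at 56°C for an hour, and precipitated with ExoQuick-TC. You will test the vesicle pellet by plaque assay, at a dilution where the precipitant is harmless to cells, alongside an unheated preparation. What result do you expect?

Model answer. Polymer toxicity might spoil a monolayer, but the dilution excludes that.

A property is being measured on a mixed fraction, where a companion can supply the signal. Cargo in unsedimented transport vesicles, for example, passes for free cytosolic protein. Similarly, virion RNA passes for vesicle RNA, and traces survive heating unless RNase A is present.

The companion must still register in the assay, however. Plaques require infectivity, and this heating alone removes detectable West Nile infectivity. Leftover RNA traces would matter to RT-PCR, but they don't produce plaques here.

Expect plaques from the unheated preparation and none from the heated one. Run the assay as planned under normal containment, and read a negative result in the usual way, as no detectable infectivity.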